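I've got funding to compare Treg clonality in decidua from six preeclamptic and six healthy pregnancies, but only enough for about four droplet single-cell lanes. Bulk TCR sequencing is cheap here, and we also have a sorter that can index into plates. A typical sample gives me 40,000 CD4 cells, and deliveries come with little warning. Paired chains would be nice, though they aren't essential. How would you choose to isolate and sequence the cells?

I'd sort Tregs from each fresh delivery straight into lysis buffer and use bulk TCR beta sequencing with UMIs. It answers the clonality question, keeps all twelve donors separate, and lets you store lysates at minus 80 until you can prepare the libraries together.

At roughly 5 to 10% Tregs, 40,000 CD4 cells should give you 2,000 to 4,000 before sorting losses. Gate live CD45+ CD3+ CD4+ CD25hi CD26lo cells, since some decidual Tregs express CD127 and a CD127lo gate could miss their clones. Use a 100 micron nozzle in purity mode, and collect into about 350 microlitres of RLT Plus or your provider's preferred buffer. Confirm that their assay accepts this input. Collect conventional CD4 cells too (CD25-low/intermediate), and blood Tregs (CD25hi CD127lo) if possible, to show whether any expansion is specific to decidual Tregs. Check FOXP3 and Helios on pilot samples, because activated conventional cells can enter the gate. CD26 may not work better everywhere, particularly in preeclamptic or preterm tissue, so compare purity and recovery with the CD127 gate in both groups before committing.

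Record the sorted cell numbers and compare clonality after downsampling to a common UMI count, since unequal sampling can create apparent differences. Splitting a few samples into two tubes at the sort will show how reproducible the top clones are. With six donors per group you will only detect large effects, so choose one main measure in advance and match labour status and gestational age as closely as you can.

Index sorting becomes the better choice if you want paired chains to express receptors later, or need each clone's surface phenotype. A few hundred cells per donor will reveal dominant clones but miss most small ones. From generous samples, you could bank one plate and sequence it only if the bulk results justify it.

Droplets are worthwhile if the transcriptional state of expanded clones matters. You would cryopreserve, then hashtag three donors per lane with both groups represented, accepting that losses may leave only hundreds of Tregs each.

For deliveries when the sorter is unavailable, hold tissue in cold medium overnight. Test that delay first and log it, as preeclamptic deliveries are more likely to be unplanned.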